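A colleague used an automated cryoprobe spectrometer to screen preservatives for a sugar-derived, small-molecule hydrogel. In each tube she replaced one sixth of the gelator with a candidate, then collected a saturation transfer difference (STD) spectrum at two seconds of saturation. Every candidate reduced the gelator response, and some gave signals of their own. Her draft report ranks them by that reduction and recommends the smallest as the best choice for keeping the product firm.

The ranking cannot support that recommendation. Gelator STD can decline in firmer, unchanged and softer gels, whatever the probe. Fibres have no set number of sites, so a preservative can join them and alter exchange. Replacing gelator also diluted it.

She should repeat the screen with these changes:

1. Give every mixture a control containing the same gelator concentration.
2. After signals stabilise, measure dissolved gelator by fully relaxed proton NMR with a coaxial standard. Calculate the solid fraction as 1 − dissolved/total.
3. Examine wet samples by carbon-13 cross-polarisation magic angle spinning (CP/MAS) on a solids probe.
4. Vary saturation from 0.25 to 6 seconds, fit STD(t) = STDmax[1 − exp(−kt)], and compare STDmax × k to reduce relaxation and rebinding bias.

A candidate with STD and broad CP/MAS peaks is probably incorporated, and may firm the gel if solid gelator increases. Weak STD alone suggests surface contact. Neither signal, with more dissolved gelator, predicts softening. Because the evidence for these assignments is narrow, rheology should decide the final ranking.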